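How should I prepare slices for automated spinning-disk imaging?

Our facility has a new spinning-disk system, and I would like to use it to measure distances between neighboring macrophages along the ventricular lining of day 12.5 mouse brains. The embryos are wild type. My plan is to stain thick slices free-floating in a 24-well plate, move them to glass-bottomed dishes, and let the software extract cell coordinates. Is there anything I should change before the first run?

Best answer: Seal each slice in agarose before it goes into the staining plate. Your cells have no tissue over them, and floating bare slices leaves some areas normally populated and others nearly empty. Whatever the microscope, software will read that as clustering, and no multiplier can restore the coordinates. Switching to cryosections on slides also loses and moves these cells.

Set the fixed brain in agarose with its ventricles closed, then make vibratome slices around 500 µm thick. Handling them as little as possible, drip more agarose over each one. This second coat provides the protection, and 2–3% low-melting agarose near 37°C is a sensible start. Let it solidify under a coverslip, take the coverslip away, and stain the encased slice for CD206, ZO-1 and, as you lack a reporter, Iba1.

Take coordinates below the cut face, only at depths with uniform signal. The approach has had little validation, and Iba1 counting needs its own check. Look for stray cells on the glass and, if possible, borrow reporter embryos to compare positions before and after staining.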